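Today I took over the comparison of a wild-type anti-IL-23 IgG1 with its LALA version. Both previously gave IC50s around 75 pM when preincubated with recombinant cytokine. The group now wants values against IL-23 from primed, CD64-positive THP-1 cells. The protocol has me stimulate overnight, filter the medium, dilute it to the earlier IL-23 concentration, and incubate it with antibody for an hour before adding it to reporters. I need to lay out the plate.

Cytokine appears harder to neutralize when it is being secreted right beside the responding cells. Under those conditions, I would expect LALA to lose about tenfold in potency while CD64 anchoring held the wild type near baseline. My medium is filtered, though, and the antibody gets an hour with a fixed amount of IL-23. No producers remain to secrete more or to anchor anything. I will expect about 75 pM for both, center my usual threefold series there, and fit ordinary four-parameter curves.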